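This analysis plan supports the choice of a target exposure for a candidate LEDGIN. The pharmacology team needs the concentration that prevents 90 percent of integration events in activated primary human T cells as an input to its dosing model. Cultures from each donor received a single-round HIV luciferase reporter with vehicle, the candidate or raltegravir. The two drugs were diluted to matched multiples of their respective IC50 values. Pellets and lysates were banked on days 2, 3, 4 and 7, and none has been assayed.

**Primary endpoint.** The dosing model will receive an IC90 derived from day 3 samples. Integrated copies per cell, I(d,t), at dose d and day t will be measured by nested Alu-LTR qPCR against a single-copy gene. For each donor, we will fit I(d,3)/I(0,3) and find the concentration at which it reaches 0.1. Total viral DNA will not be used because it includes unintegrated forms.

**Rationale.** Day 7 offers less unintegrated DNA but allows time for selection. Cells that express the reporter appear to be outgrown, while silent proviruses remain. A candidate that also silences proviruses can thus preserve copies as the vehicle reference declines. The late curve may flatten or reverse, even with an integration-specific assay, yielding an excessive exposure target or no IC90 at all.

**Selection check.** We will assay day 7 pellets from the same cultures and compute R(d) = I(d,7)/I(d,3). The inflation of residual integration will be reported as R(d)/R(0). If this increases with dose, late values will be labeled persisting proviruses and excluded from potency estimates. They may serve as supporting estimates if retention is similar across doses. Normal cell counts will not substitute for this check.

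**Expression.** Day 3 luciferase will be normalized to protein and to vehicle, then divided by I(d,3)/I(0,3). This estimate of expression per provirus will be reported separately from potency against integration.

**Comparator.** Raltegravir will undergo the same analysis to represent reduced integration alone. A late decline with raltegravir but not the candidate will favor selection over residual unintegrated DNA. Its highest doses will be read cautiously because they can also leave stable, weakly expressed proviruses.

**Limitations.** Outgrowth has been inferred from few donors, and day 3 may already be affected. We will therefore refit on days 2 and 4 and report the spread. Retargeting may alter Alu-LTR detection and shift the IC90, but should largely cancel within each retention ratio.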